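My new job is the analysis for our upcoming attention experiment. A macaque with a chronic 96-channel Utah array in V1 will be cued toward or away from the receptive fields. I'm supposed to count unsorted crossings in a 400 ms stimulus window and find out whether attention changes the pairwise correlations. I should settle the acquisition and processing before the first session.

The main thing is to save continuous voltage, because I need to whiten across channels before detecting anything. It's tempting to trust the 400 μm spacing and take each electrode's online crossings. But in this preparation, large fractions of unwhitened crossings land within ±0.5 ms of crossings elsewhere, and correlations come out broadly higher. The covariance can even carry task-aligned structure that is gone after whitening, which I could mistake for attention. Common background voltage is the likely culprit, though that isn't proven.

Whitening gets rid of most of the coincidences, and most channels keep their firing rates and waveforms. Here's what I'll code.

1. I'll run a third-order Butterworth high-pass at 300 Hz forward and backward, then subtract the median across channels. That gives X, channels by samples. I won't count on the median to do the whole job.
2. I'll factor the channel covariance as C = EΛEᵀ and build the ZCA matrix W = EΛ^(−1/2)Eᵀ, regularizing any eigenvalues close to zero.
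3. I want C to describe background, so I'll flag 3σ crossings in WX, leave those events out of X, and recalculate C and W. The new W gets applied to all of X.
4. I'll detect at 6σ of the whitened background and align events to their local minima.
5. I'll drop deflections beyond 20σ and keep the lower of any two minima within 0.2 ms.

As a side check, I'll compare ±0.5 ms coincidences against times jittered by a few milliseconds. Chance is about 2% when the other channel fires at 20 spikes/s. Any excess will send me to the reference, ground and channels concerned.

I should expect lower correlations than the online crossings would give. The attention comparison will use the whitened crossings.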